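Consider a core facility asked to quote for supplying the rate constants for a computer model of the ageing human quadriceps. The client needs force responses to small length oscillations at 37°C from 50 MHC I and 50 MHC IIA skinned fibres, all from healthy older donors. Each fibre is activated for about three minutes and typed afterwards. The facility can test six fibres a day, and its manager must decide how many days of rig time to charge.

A hasty quote could be nearly three times too high. Assuming that heat will ruin four in five fast fibres, and that 55% of fibres are IIA, gives 455 fibres and 76 days. Offering a cooler test instead would supply the wrong rates for the model.

Fast fibres' heat fragility appears to depend on handling. Fix both ends with glutaraldehyde and clip the fixed regions, activate once at 15°C, warm in relaxing solution, and oscillate by only 0.05% of length. Use 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mm-free, freshly added dithiothreitol at 1 mM. Expect then to reject about 5% of either type for poor fits or tension losses above 10%.

Cost now follows the scarcer type, MHC I, at roughly 35%. The job takes 50/(0.95 × 0.35), or 151 fibres, rising to 163 with a cautious 12% rejection rate. Quote 26–28 days, with preparation breakages costed separately.

These rates are not widely replicated, so verify them during the first week. Do not reuse them for slack tests, force–velocity work, longer activations, IIX fibres or diseased muscle.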